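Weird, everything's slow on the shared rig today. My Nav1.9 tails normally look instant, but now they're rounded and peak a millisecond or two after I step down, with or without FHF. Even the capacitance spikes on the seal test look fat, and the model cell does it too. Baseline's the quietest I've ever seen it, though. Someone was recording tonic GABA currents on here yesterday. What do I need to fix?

The low-pass filter has almost certainly been left turned down. Tonic GABA recordings are often heavily filtered, and that explains the rounded tails, fat spikes and quiet baseline together. A peak delayed by a millisecond or two suggests a cutoff of a few hundred hertz.

Set the amplifier's Bessel filter back to your usual value, or 10 kHz with sampling at 50 kHz, and rerun the seal test on the model cell. Sharp spikes and your normal noise mean it's fixed. If it's still slow, check these in order:

- Look for a second filter in the acquisition software or an external signal conditioner, and open it up or bypass it.
- Make sure the digitizer cable hasn't been moved to a separately filtered output.
- Confirm that your own protocol is loaded, since yesterday's may sample at only 1 or 2 kHz.

If none of that helps, put the amplifier output straight into an oscilloscope to see whether the slowing arises in the amplifier or downstream.

Before patching, check the gain and redo capacitance and series resistance compensation. Repeat today's tail recordings unless the filter only affected the display, because a filtered tail can pass for resurgent current. Saving your own configuration and loading it each morning should prevent a repeat.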